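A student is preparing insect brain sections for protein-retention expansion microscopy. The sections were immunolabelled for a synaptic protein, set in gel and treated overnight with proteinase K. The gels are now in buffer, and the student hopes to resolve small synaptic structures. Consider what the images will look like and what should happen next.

**Why might immediate expansion disappoint?** Processing removes fluorescence, and threefold swelling dilutes what remains 27-fold.

**Can antibodies still bind after proteolysis?** Yes, they often can. Surviving epitopes or retained pieces of primary may provide targets, so renewed staining can substantially strengthen the image.

**What should the student do?** Wash out the enzyme, repeat the original primary incubation, wash, repeat the secondary, wash and then expand. This takes at least four more days. Evidence is qualitative, so compare with a once-stained gel and a control lacking primary throughout.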